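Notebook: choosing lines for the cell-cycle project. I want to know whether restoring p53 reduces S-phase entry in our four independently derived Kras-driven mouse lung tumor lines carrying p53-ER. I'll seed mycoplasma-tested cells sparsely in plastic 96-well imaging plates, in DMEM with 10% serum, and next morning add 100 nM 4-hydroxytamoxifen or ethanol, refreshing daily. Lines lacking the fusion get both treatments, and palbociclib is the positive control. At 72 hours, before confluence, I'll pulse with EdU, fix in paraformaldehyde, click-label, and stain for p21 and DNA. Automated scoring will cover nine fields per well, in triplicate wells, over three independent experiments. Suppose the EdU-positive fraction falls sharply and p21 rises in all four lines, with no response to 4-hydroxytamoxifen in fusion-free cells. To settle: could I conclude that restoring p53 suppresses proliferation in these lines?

The inference depends on whether 4-hydroxytamoxifen acts through the fusion and whether less EdU really means less cycling. The drug could slow growth independently of p53, but 100 nM is a modest dose, and the lack of response in fusion-free lines argues directly against that. Ethanol controls cover the solvent, while rising p21 supplies the expected link between p53 activity and arrest. A peculiarity of one clone is unlikely to recur in four independently derived lines.

Crowding or exhausted medium could also lower labelling, but you refresh daily and measure before confluence. Any crowding would affect the faster-growing controls most, shrinking the difference. Leaky fusion activity in ethanol would likewise tend to mask an effect. Palbociclib shows that the assay can detect arrest, and the DNA stain helps distinguish a real loss of S-phase cells from failed labelling.

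Some cells might die and detach, leaving you to score survivors. That would matter if you claimed arrest was the only outcome, but a sharply lower EdU fraction with raised p21 would still show reduced cycling among the remaining cells. Similarly, a single measurement at 72 hours cannot establish permanent arrest or senescence, and your conclusion requires neither.

The largest limit is the setting. Growth on plastic in serum can supply stress and mitogenic signals that activate restored p53, and deriving lines may select for advanced tumor cells with strong oncogenic signalling. Tumors in the lung, particularly early lesions, might respond differently. However, you are asking about these lines in order to choose material for a cell-cycle project, so culture is the relevant setting.

Yes, with that result you could conclude that restoring p53 reduces S-phase entry and suppresses proliferation in these four lines under the conditions tested. I would be quite confident in that reading, because the controls leave little risk that drug toxicity, crowding or a single unusual line explains it. I would go ahead with the experiment as planned.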